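Leaving one nucleotide out of a transcription reaction is supposed to reveal where RNA begins: the polymerase halts at a known position, so length gives the start. When the halt leaks, however, RNA from a downstream start can grow to the length predicted for an upstream one, exaggerating upstream initiation.

Restriction digestion is supposed to reveal whether a DNA mismatch has been repaired. Yet an unrepaired molecule can also break, if the restriction enzyme and a repair nuclease nick opposite strands close together. Each assay overcounts its intended product because a different molecule gives the same band.

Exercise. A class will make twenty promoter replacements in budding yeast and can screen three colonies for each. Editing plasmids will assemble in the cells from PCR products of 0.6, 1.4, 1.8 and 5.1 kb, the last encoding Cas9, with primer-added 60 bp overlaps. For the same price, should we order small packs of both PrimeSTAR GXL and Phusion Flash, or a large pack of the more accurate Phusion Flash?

Solution. The class would ordinarily approve its fragments by band position too. Just as read-through RNA passes for upstream RNA, and broken DNA for repaired DNA, a 5.1 kb product missing 60 bp passes for a complete cassette. The chemistry differs, but usable product is again overestimated. Yeast can circularise the marker and origin without Cas9, so some students could pick three unedited colonies.

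Order both enzymes. Long high-fidelity products probably sometimes have incomplete ends, which can restrict assembly more than point mutations do. The evidence is narrow, so let a test choose the enzyme for each piece. Re-amplify purified, diluted fragments with primers of about 20 nucleotides at the extreme ends, never the tailed primers, which would restore missing overlaps. Include no-template and assembled-plasmid controls. Keep Phusion products that pass. If one fails while the plasmid amplifies, remake it from the original template with GXL, retest, and transform about 50 fmol of each verified piece.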